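When does an intact-looking chromosome mean a repaired one? I've been reading that Arabidopsis chromosomes can look whole in the first meiotic division and fall apart in the second, probably because sister chromatids splint the breaks until they separate. Early scoring flatters repair. Looking right can demand less than being right.

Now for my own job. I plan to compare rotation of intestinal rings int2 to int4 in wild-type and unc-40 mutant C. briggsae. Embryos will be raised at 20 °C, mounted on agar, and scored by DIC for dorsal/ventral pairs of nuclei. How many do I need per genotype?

Sample size depends on effect size, and mine would come from an appearance that might survive failure. Stacked nuclei are my whole-looking chromosomes, and cell movement is my repair. In C. elegans, nuclei can stack while their cells stay left and right, making almost universal failure look minor. I suspect the same in briggsae, where extra embryos would then only sharpen an underestimate.

I'll set numbers after a confocal pilot, with gut and surrounding membranes in different colours. In transverse slices, a ring passes only if both cell boundaries have moved the same way from the midlines, leaving one cell dorsal and one ventral. I'll find the time window in wild type, and follow left/right identity from before rotation, about every eight minutes, to catch backward turns.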